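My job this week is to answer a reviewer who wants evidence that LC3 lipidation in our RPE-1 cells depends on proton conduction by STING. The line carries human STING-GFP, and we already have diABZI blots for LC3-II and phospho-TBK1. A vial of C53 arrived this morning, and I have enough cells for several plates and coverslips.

Ordinarily I'd add inhibitor and agonist together, but that can leave STING stuck in pre-Golgi puncta that still activate TBK1. Losing LC3-II while keeping phosphorylation would then leave the reviewer's question open. I'll first image when STING peaks at the Golgi with diABZI alone. C53 goes in at that point, ahead of LC3 puncta, and stays until lysis two hours after stimulation. Confocal images must confirm that STING arrives and moves on. Since other groups' findings vary, I'll also check whether simultaneous dosing really traps it in our line.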